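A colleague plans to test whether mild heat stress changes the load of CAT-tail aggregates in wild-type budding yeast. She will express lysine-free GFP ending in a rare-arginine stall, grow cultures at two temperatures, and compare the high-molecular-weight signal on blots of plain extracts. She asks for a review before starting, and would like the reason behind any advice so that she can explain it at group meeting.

Her reporter gains tails but shows no aggregates in plain extracts, leaving no baseline. She should try lysine-free, triple-HA Protein A ZZ followed by a hammerhead ribozyme and in-frame GFP, without an intervening stop. This gives an aggregate-like smear, on limited evidence from migration alone. Why is unknown. Lysine removal lowers GFP levels, possibly hiding aggregates, but stall trigger or tag number could also be responsible. She should therefore copy the whole design, and compare temperatures only after confirming a smear near the wells that disappears without RQC2.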